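When you select replacement flippases with pathway entry under an inducible promoter, confirmed hits can fail in a strain with native entry. In serotype 2 Streptococcus pneumoniae, roughly two-thirds of the variants of the foreign flippase Cps23BJ that replace the native flippase when the initiating enzyme Cps2E is zinc-induced cannot support growth in a strain with Cps2E under native control. The usual controls against suppressors, discarding survivors without polymer and retransforming the remaining alleles, do not catch these failures. Stopping there leaves you building on variants that mostly will not transfer.

Losing the flippase kills these cells only when precursor enters the pathway. A likely explanation for the failures is therefore that native entry supplies more precursor than a weak variant can flip. Differences in added metals or flippase expression could also be responsible, so stronger induction is no substitute for testing in the intended strain and medium.

Even if your selection strain makes nearly wild-type amounts of polymer with the native flippase, that does not tell you how a weak variant will cope. The Cps23BJ variants rescue only partially under selection, with less than half the normal capsule, smaller colonies and mild shape defects. Do not discard hits on yield alone, however, because the natural flippase Cps29J also gives less than half the normal capsule yet supports impaired growth with native entry.

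The failure rate is not established for other enzymes, promoters or hosts, so retest by default wherever a blocked pathway is lethal and you selected with inducible entry. Retransformation and a polymer test remain enough if selection already used native expression, native gene dosage and the intended medium, or if your uses and claims stay within the selection conditions.

One way to retest is to use a strain with native entry and an inducible copy of the native flippase. Keep that copy induced while placing each variant at the native flippase locus. Spot serial dilutions on the intended medium with and without inducer, beside controls carrying the native and unmutated foreign flippases. If a variant grows uninduced, delete the inducible copy to exclude leaky expression, then confirm growth and polymer production. Otherwise, report it as rescuing only under the selection conditions.

Before calling any hit a functional replacement, test it with native pathway entry in the medium you intend to use.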